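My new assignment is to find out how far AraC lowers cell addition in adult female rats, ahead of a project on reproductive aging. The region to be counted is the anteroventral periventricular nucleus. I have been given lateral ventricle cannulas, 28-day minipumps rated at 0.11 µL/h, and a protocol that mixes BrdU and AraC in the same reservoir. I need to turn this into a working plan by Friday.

My first question is whether the drugs will get to the dividing cells. A shared ventricular pump causes trouble for lateral targets such as the medial amygdala, where it appears neither to label nor to suppress new cells. That would call for systemic BrdU and a separate test of the inhibitor. My nucleus borders the third ventricle, however, and co-infusion works there. I'll keep the protocol.

1. I'll randomize the rats to two groups. Controls will get 4.5 µg/µL BrdU in artificial cerebrospinal fluid, and treated rats will get the same solution containing 33 µg/µL AraC.
2. I'll record the daily doses. A flow of 0.11 µL/h gives 2.64 µL per day, which carries about 12 µg of BrdU and, in treated rats, 87 µg of AraC.
3. I'll fill and prime the pumps according to the manufacturer's instructions, then implant them with the cannulas under our approved anesthesia and analgesia.
4. I'll run the infusion for 28 days, monitoring weight and general condition.
5. At collection, I'll confirm cannula placement and check that the tubing stayed connected.
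6. I'll stain both groups together and count BrdU-positive nuclei in matched sections, with the slides coded so that I cannot tell the groups apart.
7. Using one value per rat, I'll calculate knockdown as 1 − (mean AraC count ÷ mean control count) and report its uncertainty.

I should plan for partial suppression. Losing most of the labeled cells is plausible in adults, but I'll choose group sizes that could also detect a more modest drop.

For the later aging project, I'll note that this infusion affects several periventricular regions together, so a change in cycling could not be assigned to this nucleus alone. That does not affect the present counting question. I can order the reagents and schedule surgery.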